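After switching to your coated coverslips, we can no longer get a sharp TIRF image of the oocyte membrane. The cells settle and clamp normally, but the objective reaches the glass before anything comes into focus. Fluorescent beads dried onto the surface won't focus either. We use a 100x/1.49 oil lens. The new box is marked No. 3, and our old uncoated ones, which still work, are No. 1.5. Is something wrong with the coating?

The coating is very unlikely to be at fault: the glass is too thick. No. 3 is roughly 0.25 to 0.35 mm, against 0.17 mm for No. 1.5, and the extra uses up your lens's working distance of about 0.1 mm. That is why the beads won't focus either.

1. Stop using that box, as the correction collar can't compensate and contact can damage the lens. Clean and inspect the front element.
2. Request the same coating on No. 1.5 or 1.5H glass, quoting the label and lot number. A micrometer will confirm the thickness.
3. Use your old coverslips meanwhile, and check the replacements with beads, starting with the collar at 0.17 mm.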